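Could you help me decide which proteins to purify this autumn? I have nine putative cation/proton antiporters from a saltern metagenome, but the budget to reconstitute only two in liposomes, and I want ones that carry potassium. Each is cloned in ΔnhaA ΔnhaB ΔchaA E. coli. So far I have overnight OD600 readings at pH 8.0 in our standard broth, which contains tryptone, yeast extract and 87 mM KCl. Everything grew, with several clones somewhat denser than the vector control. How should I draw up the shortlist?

The natural first move is to raise the pH to 8.5 until the vector fails, but that can eliminate real antiporters too. Your KCl is helping the host withstand alkali, so remove it before choosing anything.

Repeat the screen at pH 8.0 with 100 mM HEPES–Tris, adding no KCl, NaCl, KOH or NaOH. Allow 24 hours, since rescue may start late. Shortlist clones that grow while vector and sodium-only antiporter controls fail. These conditions are not widely validated, so confirm your picks by potassium-dependent acridine orange dequenching in everted vesicles before paying for purification.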